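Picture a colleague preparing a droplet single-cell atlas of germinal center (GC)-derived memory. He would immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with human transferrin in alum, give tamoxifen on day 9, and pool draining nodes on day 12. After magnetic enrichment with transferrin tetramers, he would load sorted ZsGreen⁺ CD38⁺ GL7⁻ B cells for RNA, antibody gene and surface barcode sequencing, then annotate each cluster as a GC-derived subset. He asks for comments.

The annotation assumes more than the label shows. S1pr2-CreERT2 is also active in activated B cells, and at this harvest roughly one labeled memory cell in two can have undergone little recent division. Such cells may have bypassed the GC. Tetramer enrichment can raise their share while missing most memory, so drop that step.

Because labs have not all found the same pattern, he should assess his own material. A flow pilot should cover IgM, IgD, CD80 and PD-L2, with tamoxifen-free and alum-only mice. Predominantly switched or CD80⁺ PD-L2⁺ memory, with hardly any labeled CD38⁺ GL7⁺ IgD⁺ cells, would probably justify using the label alone. Otherwise, he should examine antibody sequences from labeled IgD⁺ memory. Consistently substantial mutation supports his annotation, while many near-germline cells suggest a mixture.

For a mixture, he should add Vav-tTA and tetO-H2B-mCherry, give doxycycline between days 6 and 12, and load labeled memory that has diluted mCherry to GC levels, calling it predominantly GC-derived. If breeding is impractical, he should first try labeled IgM⁻ IgD⁻ cells and present an atlas of switched memory.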